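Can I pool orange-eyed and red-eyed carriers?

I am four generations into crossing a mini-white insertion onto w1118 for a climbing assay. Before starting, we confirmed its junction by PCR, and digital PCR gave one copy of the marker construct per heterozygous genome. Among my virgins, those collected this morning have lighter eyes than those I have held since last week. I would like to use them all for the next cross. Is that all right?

Yes, pool them. Shade matters when a stock might contain a second mini-white insertion that recombines away during backcrossing. The intended allele can then be the paler one, so you would breed each shade separately and choose by junction PCR. Your starting flies, however, had just one copy, at a confirmed site, so there is nothing to separate. Eyes darken after eclosion, and your virgins differ in age by about a week. Keep crossing pigmented females to w1118 males, and use age-matched white-eyed siblings as your climbing controls.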